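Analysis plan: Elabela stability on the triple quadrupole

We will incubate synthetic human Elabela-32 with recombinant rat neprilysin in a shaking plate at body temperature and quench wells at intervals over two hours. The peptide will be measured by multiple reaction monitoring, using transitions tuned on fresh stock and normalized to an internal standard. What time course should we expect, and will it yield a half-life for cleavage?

The usual analysis fits a decay to the parent transitions, but those transitions miss any full-length peptide whose mass has changed. In this incubation Elabela-32 oxidizes without detectable cleavage. Each added oxygen shifts a precursor of charge z by 16/z, out of its selection window. We therefore expect the parent signal to fall, possibly by nearly half, while the total full-length peptide stays about level.

Before fixing transitions, we will take full scans of the first and last samples, looking for oxidized peptide and fragments. We will then measure both full-length forms in every well and calculate:

R = (unmodified area + oxidized area) / internal standard area

Uncleaved fraction = R(t) / R(0)

This assumes that the two forms give similar signals per mole. Should R drift as oxidation rises, with no fragments in the scans, we will first try calibrating against an oxidized standard.

We will fit a cleavage half-life only if the total falls while fragments grow. A level total without fragments will be reported as no detectable cleavage.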